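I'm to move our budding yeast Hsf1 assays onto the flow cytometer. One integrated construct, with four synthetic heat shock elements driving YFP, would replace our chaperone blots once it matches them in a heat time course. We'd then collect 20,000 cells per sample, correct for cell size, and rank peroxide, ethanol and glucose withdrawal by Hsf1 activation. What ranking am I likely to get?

This plan declares two methods interchangeable after comparing them on a single input. Their sensitivities to other inputs could still be quite different, so a ranking may describe the sensor as much as the regulator. Separate pathways favouring separate promoters might explain such differences, although the protein and assay could matter too.

I know that HSE-lacZ can register peroxide and little starvation, while tagged Hsp26 and Btn2 register starvation and little peroxide, despite all responding to heat. If our YFP resembles lacZ, glucose withdrawal will rank misleadingly low, and I'll have retired the assay that could tell me. But labs disagree, and another synthetic element may have other gaps, so I can't predict the order.

I'll therefore keep Hsp26-GFP and Btn2-GFP blots beside the cytometer and qualify both types stress by stress. That means varying dose and time at OD600 0.2-0.8, including several hours in 0.05% glucose against mocks moved into 2%. I'll tabulate fold induction for every pairing and accept any reproducible response as a candidate. YFP will replace the blots only for stresses it proves able to detect.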